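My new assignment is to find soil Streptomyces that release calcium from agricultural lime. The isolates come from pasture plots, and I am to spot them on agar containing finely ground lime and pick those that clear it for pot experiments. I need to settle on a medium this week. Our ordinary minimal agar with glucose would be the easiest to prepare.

Using only that medium could cost me good candidates. In cave Streptomyces, glucose can hide most dissolvers on minimal agar, despite helping some on dilute nutrient agar. Pasture strains may behave differently, so I'll check. My starting plate will be sugar-free minimal agar with lime supplying 2 g/l CaCO₃. I'll spot twelve isolates in duplicate, with and without 5 g/l glucose, beside uninoculated controls, and score growth and halos after 4 weeks at 28°C. Provided the sugar-free plates clear, I'll keep glucose in the full screen only if it reveals additional dissolvers.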